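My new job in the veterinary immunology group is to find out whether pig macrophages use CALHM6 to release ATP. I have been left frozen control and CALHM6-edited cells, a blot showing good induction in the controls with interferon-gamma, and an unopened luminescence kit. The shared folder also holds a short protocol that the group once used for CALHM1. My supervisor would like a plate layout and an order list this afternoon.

Copying the old protocol would be quickest, but CALHM1 assays generally rely on stripping away calcium for a few minutes. CALHM6 gives no measurable ATP that way. The blot does not reassure me, because the protein probably sits internally until activation brings it out. I could wrongly conclude that pigs do not use it.

I need to catch ATP while activation unfolds, so I will order poly(I:C), LPS and ARL 67156. My layout has four groups, with control and edited cells each stimulated or left resting, at about 150,000 per well in 48-well plates.

All will stay in calcium-containing culture medium, with 1 mM ARL 67156 from the outset so that less ATP is degraded. Stimulated groups also get 50 µg/ml poly(I:C) and 100 ng/ml LPS. Then I must leave the medium alone for three hours at 37°C before measuring it against matching standards. I will take the control cells' gain over baseline and deduct the edited cells' gain.

The basis for this is slim and comes from mice. My first plate will therefore include extra time points, LDH readings and spiked ATP to see how much survives our serum.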